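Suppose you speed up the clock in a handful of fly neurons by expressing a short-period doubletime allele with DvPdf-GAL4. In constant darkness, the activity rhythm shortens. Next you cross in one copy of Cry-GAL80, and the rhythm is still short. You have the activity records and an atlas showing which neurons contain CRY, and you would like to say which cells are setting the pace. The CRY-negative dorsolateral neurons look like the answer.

But the PDF-positive small ventrolateral neurons still express your transgene, despite containing CRY. They probably make too little GAL80 for this driver. You have removed only the fifth small ventrolateral neuron and the CRY-positive dorsolateral neuron, so PDF cells could explain everything. The CRY-negative cells apparently remain too.

This picture is qualitative and specific to the pairing, so check it. Add GFP, stain for PDF and PER, and compare cell bodies and fibres with siblings lacking GAL80. Then add Pdf-GAL80, confirm that the PDF cells go dark, and measure the rhythm again.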